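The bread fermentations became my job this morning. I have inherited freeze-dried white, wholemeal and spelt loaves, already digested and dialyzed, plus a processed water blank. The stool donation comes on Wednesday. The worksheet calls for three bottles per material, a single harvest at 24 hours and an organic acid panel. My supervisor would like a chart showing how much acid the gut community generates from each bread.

A single harvest tells me what is in the bottle, but I need to know what changed. Bread contains acids already, and I cannot count on dialysis having cleared them. The blank would miss those entirely. A bread could finish above it even while the microbes were eating the acid away.

So I will sample all twelve bottles straight after inoculating, spin at once and freeze the supernatants. Spelt gets its own baseline, however much it resembles wholemeal. I will add draws at 5, 10 and 16 hours to catch passing formate or succinate peaks.

For each acid, the chart will show each bottle's change from its start, less the blank's mean change, averaged by bread with error bars. I will label it net change and tabulate the starting levels underneath.

I should also run the uninoculated digests. Their concentrations times their volume fractions, plus the medium and stool contributions, ought to reproduce my baselines. Too little is known about acid surviving dialysis for me to guess the amount.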